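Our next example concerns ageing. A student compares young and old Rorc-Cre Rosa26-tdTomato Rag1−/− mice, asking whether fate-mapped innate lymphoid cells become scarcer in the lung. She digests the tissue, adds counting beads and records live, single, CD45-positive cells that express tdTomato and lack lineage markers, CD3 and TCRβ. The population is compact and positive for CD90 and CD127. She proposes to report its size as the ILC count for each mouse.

Should we let her? Recall when this gate misleads. In a mouse with T cells, the αβ population carries the reporter, and some of its members lower CD3 and TCRβ enough to pass as ILCs. They can fill around half the gate or considerably more. There we would stain CD5, preferably in a separate channel, and remove the positive cells before naming the population.

Now look at her genotype. Without RAG1, these mice cannot rearrange their antigen receptor genes, and they make no mature T cells at either age. The cells that CD5 would expose do not exist here, so she needs neither that antibody nor a correction. Our confidence comes from the genotype, since a compact cluster with CD90 and CD127 would not establish purity by itself.

She should go ahead, convert events to cells per lung using the beads, and compare the ages with each mouse as one replicate. She can call them fate-mapped ILCs. A narrower claim about current ILC3s would require RORγt staining.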